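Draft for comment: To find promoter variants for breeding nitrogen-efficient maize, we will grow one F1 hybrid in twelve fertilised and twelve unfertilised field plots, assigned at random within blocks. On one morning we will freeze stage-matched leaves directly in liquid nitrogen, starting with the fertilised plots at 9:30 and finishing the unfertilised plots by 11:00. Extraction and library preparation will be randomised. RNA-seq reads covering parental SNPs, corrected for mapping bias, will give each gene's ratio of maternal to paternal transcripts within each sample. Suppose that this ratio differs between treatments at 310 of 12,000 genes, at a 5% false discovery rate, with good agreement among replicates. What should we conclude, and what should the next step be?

Let's start in the leaf, where both alleles share a nucleus and the same transcription factors. Anything that scales them equally cancels from the ratio. Their transcripts are then frozen together, so handling has little chance to favour one. Could the libraries or mapping do it? Preparation is randomised, and any leftover mapping bias should be similar in both treatments, so I'd drop those explanations.

But what was each leaf doing when it hit the liquid nitrogen? Every fertilised leaf was caught earlier than every unfertilised one, by about 45 minutes on average. It is tempting to say that this cancels too, but it only does if both alleles follow the same morning schedule. I know as background that many maize transcripts change steeply with the clock and the light, and that parental lines differ widely in regulatory sequence. If the maternal copy peaks an hour before the paternal copy, their ratio moves through the morning with no help from nitrogen. The same happens if both shut off together and one transcript decays faster.

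Would the statistics catch that? Replicates share a harvest window, so they could agree well, and the false discovery rate offers no protection against a real difference with the wrong cause. Randomising plots did not randomise harvest time. And 310 genes is under 3% of those tested, so only a small minority would need to behave this way. Drift within each treatment would be suggestive, but its absence over such short windows would not clear a gene.

So we could conclude that these genes probably carry cis-acting differences sensitive to nitrogen, time of morning, or both. I can't say what share is due to timing, but the risk is breeding for a shifted daily rhythm. Nothing yet places the variants in promoters or links them to efficiency.

Since this is still a draft, I'd harvest block by block, freezing fertilised and unfertilised neighbours simultaneously and recording the time. If the data already exist, the next step is to retest the 310 in such a paired harvest before any promoter work.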